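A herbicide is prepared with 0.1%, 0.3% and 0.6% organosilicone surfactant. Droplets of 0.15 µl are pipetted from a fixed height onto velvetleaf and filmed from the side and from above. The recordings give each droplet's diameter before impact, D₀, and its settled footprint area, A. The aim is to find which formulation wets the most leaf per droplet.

Begin with what the camera sees. A pipetted surfactant droplet holds a liquid volume V and possibly some bubbles. If air makes up a fraction φ of the whole, then

πD₀³/6 = V/(1 − φ).

The liquid alone would have a diameter Dₗ = (6V/π)^(1/3), here 0.660 mm. Substitution gives

D₀ = Dₗ/(1 − φ)^(1/3).

The footprint has an equivalent diameter D = √(4A/π), so the customary spreading factor is

β = D/D₀ = (D/Dₗ)(1 − φ)^(1/3).

The first factor measures coverage for a given amount of liquid. The second depends only on air, and removes about a fifth of the score when φ is one-half. If stronger formulations trap more air, β can decline while coverage improves, however precise the measurements.

We therefore keep only D/Dₗ. At equal volume, this increases with A, so rank the formulations by area measured at a common settled time.

The geometry is general, but the link between concentration and bubbles rests on limited observation. Test it by inspecting the frames and estimating φ = 1 − (Dₗ/D₀)³. Then confirm the order among bubble-free droplets, since bursting can alter A itself.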